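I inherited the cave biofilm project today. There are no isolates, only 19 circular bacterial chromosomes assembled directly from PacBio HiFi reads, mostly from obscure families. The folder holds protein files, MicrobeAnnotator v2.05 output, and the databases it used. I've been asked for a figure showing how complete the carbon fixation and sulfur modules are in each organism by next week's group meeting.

With closed chromosomes, I'm tempted to plot the existing summary. But accurate reads can't fix an acceptance rule. This version lets through anything that hits a KOfam profile with no threshold, so noise could be filling my pathways.

My first job is to pull those KOs from `ko_list` and purge them everywhere, even where the source says KOfam. If a sulfur step needs one, I'll score the profile's own seed sequences and demand at least their lowest score. If I can't get them, that module goes down as unassessed.

Hits that clear real thresholds stay. Obscure families will also have true enzymes falling short, so I'll rerun the search unfiltered. A blank protein earns a KO only if all its hits at e ≤ 1e-5 and at least half the threshold point the same way.

Then I'll recompute, taking the accepted hit with the lowest e-value per protein, and see what moved. Those cutoffs aren't experimentally proven, so before calling anything an autotroph I want to see alignments, domains, and surrounding genes.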